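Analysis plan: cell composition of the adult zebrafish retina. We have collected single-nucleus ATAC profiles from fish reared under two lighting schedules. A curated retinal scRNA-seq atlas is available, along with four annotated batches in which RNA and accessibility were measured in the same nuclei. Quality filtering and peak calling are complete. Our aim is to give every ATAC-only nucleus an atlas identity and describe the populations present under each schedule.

The primary input will be gene activity, defined as fragments within the gene body and 2 kb upstream, with one annotation and normalization throughout. The paired batches would allow transfer directly on peaks, but a single nucleus registers few of them. Aggregation can therefore classify better despite losing distal enhancers.

We will run Seurat bridge integration with the paired nuclei as the bridge. Their RNA will be mapped to the atlas, and their ATAC reduction will be computed from gene activity. Query nuclei will be projected into that reduction and assigned their highest-scoring label.

The advantage has limited support, from healthy human marrow, and sparsity is only its likely explanation. We will therefore let each paired batch serve as the bridge while predicting the other three from ATAC alone. After mapping annotations to common categories, we will compare gene activity and peaks by balanced error, the mean of the per-type misclassification rates. That measure will settle the final input and normalization. Fine neuronal subtypes will be reported as provisional.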